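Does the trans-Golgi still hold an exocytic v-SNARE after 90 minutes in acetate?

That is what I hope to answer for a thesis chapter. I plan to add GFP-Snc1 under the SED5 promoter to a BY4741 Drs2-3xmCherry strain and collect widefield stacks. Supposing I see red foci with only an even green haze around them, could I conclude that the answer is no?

A green focus appears when the particular protein you tagged is concentrated enough to stand out from its surroundings. Yeast has two exocytic v-SNAREs, Snc1 and Snc2, and whichever is untagged stays invisible. A haze therefore tells you only about the fusion you chose.

That matters in your setup, because weakly expressed GFP-Snc1 quickly goes diffuse in nearly all cells in acetate, whereas matched GFP-Snc2 stays bright on a few enlarged puncta. The cause has not been established. You would very likely get the picture you describe, and your conclusion would be wrong.

Keep your Drs2 marker and integrate one N-terminal GFP at SNC2 under the same promoter. Image during growth, within 45 minutes of transfer to 2% potassium acetate, and again between 60 and 90 minutes. Expect roughly two large red foci per starved cell, dwindling over time, with about one cell in ten lacking them. Count cells with foci in each channel first, then base the chapter's answer on the overlap between GFP-Snc2 and Drs2.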